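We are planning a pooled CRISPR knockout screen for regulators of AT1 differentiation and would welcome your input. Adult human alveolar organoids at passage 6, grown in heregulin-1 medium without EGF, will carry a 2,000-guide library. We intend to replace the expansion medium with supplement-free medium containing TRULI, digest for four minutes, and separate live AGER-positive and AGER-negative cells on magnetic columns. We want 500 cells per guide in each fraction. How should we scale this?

Your coverage requires a million live AGER-positive cells, yet you plan to take away the factors that make the organoids grow. TRULI induces AGER with CHIR99021 and the growth factors still present. Leaving them out gives you small, vacuolated organoids.

Expand for 10 days, then treat for 7 in complete medium, with feeds every 2–4 days. A dose of 10 µM may suit. The culture will grow on as a compact mixture of AGER-positive and SFTPC-positive cells. Most recovered cells will be transitional, so read your hits as regulators of AGER acquisition, with maturation left for follow-up.

Columns need single cells just as a sorter does, and digestion could take 30 minutes in either medium. Try 1 mL of TrypLE per six-well-plate well at 37 °C, triturating and examining every 4 minutes. Once the suspension is mostly single cells, add 10 mL of cold wash medium and spin for 5 minutes at 400 × g.

Digestion might remove the most mature cells. Rehearse without the library, comparing the suspension with intact AGER-stained domes and including several withdrawal domes. Set the screen's size from the live cells per dome that reach each fraction.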